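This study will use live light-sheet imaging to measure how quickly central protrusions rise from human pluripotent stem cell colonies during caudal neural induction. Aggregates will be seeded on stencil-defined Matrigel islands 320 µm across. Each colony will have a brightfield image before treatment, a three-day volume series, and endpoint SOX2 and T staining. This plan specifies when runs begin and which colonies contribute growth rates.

Runs will begin, with 10 µM SB431542 and 3 µM CHIR99021, when most islands are at least about half occupied but remain unfilled. Confluent preparations will be replaced at lower density because they predominantly yield domes.

Only localized elevations above a flat base in side view will contribute rates, and domes will be reported separately. Staining will not determine inclusion, because domes usually share the SOX2 center and T border. Since evidence on density is largely qualitative, we will also plot protrusion frequency against starting coverage, defined as covered area over island area.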